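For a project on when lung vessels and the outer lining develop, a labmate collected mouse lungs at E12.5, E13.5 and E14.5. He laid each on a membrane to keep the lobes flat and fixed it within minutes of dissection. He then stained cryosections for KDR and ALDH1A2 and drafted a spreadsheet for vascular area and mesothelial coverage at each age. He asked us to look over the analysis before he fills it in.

Most people would start by reading KDR as endothelium and surface ALDH1A2 as mesothelium, and here they would be right. These markers, along with WT1, become unreliable when embryonic lungs spend about a week growing on membranes at an air-liquid interface. His membranes served only as supports for fixation. With just minutes between dissection and fixative, the samples represent lungs as they were in the embryo.

He should check background on sections without primary antibody, confirm the expected patterns at E14.5, and image matched regions under constant settings. For vessels, he should divide KDR-positive area by total tissue area. For mesothelium, he should divide ALDH1A2-positive surface length by the intact surface length examined, excluding edges torn by the membrane. Averaging sections within each embryo will give him the values to compare across ages, with litter taken into account.

If the E14.5 outline is missing, he should investigate handling and staining in the ordinary way. He has no reason to replace KDR or abandon coverage, and the analysis can proceed.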